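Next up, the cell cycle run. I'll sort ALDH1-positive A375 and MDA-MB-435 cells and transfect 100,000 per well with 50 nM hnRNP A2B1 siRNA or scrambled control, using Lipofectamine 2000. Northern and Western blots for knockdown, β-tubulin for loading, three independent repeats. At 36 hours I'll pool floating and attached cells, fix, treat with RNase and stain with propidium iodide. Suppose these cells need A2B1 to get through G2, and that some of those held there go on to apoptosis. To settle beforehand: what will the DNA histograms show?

The expected picture is a taller G2/M peak and more sub-G1 material after knockdown. Cells that replicate their DNA but cannot leave G2 accumulate at 4N, and the 2N peak shrinks because fewer divide to replenish it. Those that undergo apoptosis lose fragmented DNA and stain more weakly. Pooling floating and attached cells keeps them in the sample.

Could off-target silencing undo this? An siRNA at 50 nM can repress partly matching transcripts, and the scrambled control would not share those targets. To erase the predicted pattern, though, it would have to stop most cells before they reached G2, or kill them first. Nothing here suggests such a strong competing effect, and the G2 requirement is already the premise. A second siRNA or rescue would matter for proving that A2B1 is the cause, but the forecast is unchanged. With knockdown confirmed on the blots, 36 hours should allow a good share of these fast-cycling cells to reach the block.

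The expectation holds for both lines. Scrambled controls should show a dominant G1 peak, an S-phase plateau, a smaller G2/M peak and little sub-G1 signal. Knockdown samples should show a higher G2/M fraction, a lower G1 fraction and an increased sub-G1 tail. Gate out doublets, keep the low-fluorescence events, and report sub-G1 separately from the cell cycle fractions across the three repeats.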